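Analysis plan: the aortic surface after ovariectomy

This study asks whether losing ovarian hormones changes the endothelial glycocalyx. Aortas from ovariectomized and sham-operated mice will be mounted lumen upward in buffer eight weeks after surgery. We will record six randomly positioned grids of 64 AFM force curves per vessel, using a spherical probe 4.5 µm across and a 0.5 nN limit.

A quick average across curves could report thinning when the coat has actually disappeared in places. Exposed cells still produce brush fits, with artificially short lengths and high moduli. Classification will therefore precede any group comparison.

All curves, including those with no modulus plateau, will undergo shallow and deep Hertz fits, F = (16/9)E√R δ^(3/2), for probe radius R and indentation δ. We will calculate h = Z₀ − Z + d + δ from the deep contact position, piezo position toward the sample, deflection and indentation, respectively. Tentative length L and density N will follow from F = 50k_BT R N^(3/2) L exp(−2πh/L), within 0.2 < h/L < 0.9.

A repeatedly initialized two-component Gaussian mixture of log L and log deep modulus will identify the long, soft sites as covered. Our two primary outcomes per animal will be the proportion covered and the geometric mean L of those sites. Elsewhere, L and N will be discarded.

As prior validation is sparse, we will test whether partial hyaluronidase digestion transfers curves to the bare cluster while leaving the centers similar.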